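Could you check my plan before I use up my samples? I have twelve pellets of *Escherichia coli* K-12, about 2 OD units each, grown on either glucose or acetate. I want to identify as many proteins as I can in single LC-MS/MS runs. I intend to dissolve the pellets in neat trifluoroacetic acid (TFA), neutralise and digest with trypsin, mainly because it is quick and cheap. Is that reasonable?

Go ahead with TFA for all twelve pellets. The time to hesitate is when you have *Staphylococcus aureus*, where brief acid treatment can lose most peptide identifications despite a normal protein yield, or an organism in which it is untested. Those call for bead-beating or a paired comparison first. Your cells are ordinary laboratory *E. coli*, for which TFA gives about the same depth as bead-beating, so a lysis pilot would add little.

1. Working in a fume hood, add 50 µL of neat TFA to each pellet.
2. Incubate for 5 minutes at 55 °C. Keep to these conditions, since excessive heating in acid hydrolyses proteins.
3. Neutralise with 450 µL of 2 M Tris base.
4. Take equal amounts of protein, then reduce, alkylate, dilute, digest and desalt as you normally would.
5. Inject equal peptide loads with identical acquisition settings.

Prepare the glucose and acetate samples together and randomise their run order, so that handling differences do not track the carbon source.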